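How could an inhibitor increase the very thing it should suppress? Ecologists add BES to lake water to stop methane-making microbes, yet in oxygenated samples production sometimes speeds up, possibly because photosynthetic bacteria respond. The difference between bottles then understates the intended microbes' share.

Microbiologists can get a similar surprise from aminooxyacetate. Aimed at an enzyme that generates hydrogen sulfide, it probably also disables enzymes that use the gas up, and more escapes. In each case, the number belongs to everything the chemical changed.

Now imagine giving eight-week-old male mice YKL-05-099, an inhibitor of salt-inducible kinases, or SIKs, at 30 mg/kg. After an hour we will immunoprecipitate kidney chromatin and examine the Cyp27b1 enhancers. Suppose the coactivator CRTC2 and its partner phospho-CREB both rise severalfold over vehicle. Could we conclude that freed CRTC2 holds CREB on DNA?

Our mouse, like the bottle, contains more than the target. It has glands making parathyroid hormone, PTH, which both restrains SIKs and promotes CREB phosphorylation. Those first two side effects opposed the intended action, whereas extra PTH would reinforce ours, making CRTC2 seem responsible for too much.

As it happens, this drug can raise PTH and give a hormone-sized phospho-CREB signal, while the unrelated inhibitor SK-124 can recruit CRTC2 and raise neither. Hormone is therefore the likelier explanation, though it is unproven and laboratories disagree about the rise. So check. Run both compounds, tracking PTH and the gene's suppressor, FGF23, from half an hour to a day, without missing hours one and three. Then block the PTH receptor. If the hormone is responsible, the phospho-CREB increase should vanish while CRTC2 recruitment persists.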